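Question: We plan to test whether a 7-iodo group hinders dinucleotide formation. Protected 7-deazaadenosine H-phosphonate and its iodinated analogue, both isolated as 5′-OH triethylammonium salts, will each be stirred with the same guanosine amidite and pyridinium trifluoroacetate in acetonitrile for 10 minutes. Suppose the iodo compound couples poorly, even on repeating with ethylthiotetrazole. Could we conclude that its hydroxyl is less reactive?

Best answer: Your substrates enter the standard sequence partway through, bypassing the deprotection that normally comes just before coupling. Such a step can also determine the physical form of a reactant, and a compound that stays solid looks unreactive whatever its chemistry.

Here the iodo salt barely dissolves in acetonitrile. Neither activator fixes that, so two failures could have you blaming the hydroxyl for a solubility problem.

Give both substrates the acid and pyridine treatment, although neither has a trityl group. Stir each in dichloromethane with 10 equivalents of water and about 9 of dichloroacetic acid for 10 minutes, add 18 of pyridine, evaporate, and co-evaporate three times with dry acetonitrile. The unwashed iodo residue dissolves better and couples without added activator, probably thanks to leftover pyridinium dichloroacetate. Compare conversions only once both substrates are in solution.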